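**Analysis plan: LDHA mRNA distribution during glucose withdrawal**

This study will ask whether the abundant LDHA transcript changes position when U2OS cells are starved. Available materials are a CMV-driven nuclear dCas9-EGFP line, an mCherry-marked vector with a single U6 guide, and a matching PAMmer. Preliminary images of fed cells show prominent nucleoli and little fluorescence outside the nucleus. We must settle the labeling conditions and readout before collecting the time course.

We will raise guide supply relative to dCas9 before interpreting any images. With one cassette, much of the CMV-driven protein may remain unloaded, so dark cytoplasm says little about LDHA.

**Conditions.** Verified plasmids will carry one, three or six complete U6 cassettes with the same spacer. Each will have a non-targeting counterpart of equal copy number. If a Tet-On line is available, we will induce it 12 hours before transfection, titrating from 1 µg/mL doxycycline to obtain visible nuclei without cytoplasmic fluorescence in guide-free cells.

**Readout.** About 24 hours after plasmid and PAMmer delivery, we will compute R = (mean cytoplasmic intensity − background)/(mean nuclear intensity − background) in roughly 100 mCherry-positive cells per condition.

**Decision rule.** Support for any particular copy number is limited, so we will adopt the construct whose R best exceeds its control. Persistently bright nucleoli will prompt a review of guide supply and dCas9 level before any spacer change.

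**Validation.** Starvation experiments will begin only after labeling colocalizes with single-molecule FISH and leaves LDHA RNA and protein abundance unchanged.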